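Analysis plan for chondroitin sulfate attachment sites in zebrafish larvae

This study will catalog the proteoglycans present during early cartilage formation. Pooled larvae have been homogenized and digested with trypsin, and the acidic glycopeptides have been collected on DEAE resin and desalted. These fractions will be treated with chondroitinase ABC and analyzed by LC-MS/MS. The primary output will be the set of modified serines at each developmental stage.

Larval nucleic acids are expected to co-purify on DEAE. Because they can inhibit the lyase and leave octasaccharides as the main remnant, an overnight digest searched only for hexasaccharides could omit real sites.

Fractions will therefore first receive benzonase (two hours, 37 °C, 50 mM Tris-HCl, pH 8.0, 2 mM MgCl2, 1 mM CaCl2). Heat inactivation and ultrafiltration will follow, before any chondroitinase is added.

The variable modification on serine will be 993.2809 + 379.1115n + 79.9568s Da, with n covering zero to four additional disaccharides and s counting sulfates. Sialic acid (291.0954 Da) will be optional. Manually confirmed spectra will determine the final list.

Support for this precaution is limited and comes from culture medium, so its benefit in larvae will be checked against a matched aliquot lacking benzonase. Intensities will be combined by remnant length across charge states, adducts and sulfate losses. A digest will be accepted as nearly complete if tetrasaccharides are below about 1% of released products and longer products are absent. Stages will be compared using accepted digests only.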